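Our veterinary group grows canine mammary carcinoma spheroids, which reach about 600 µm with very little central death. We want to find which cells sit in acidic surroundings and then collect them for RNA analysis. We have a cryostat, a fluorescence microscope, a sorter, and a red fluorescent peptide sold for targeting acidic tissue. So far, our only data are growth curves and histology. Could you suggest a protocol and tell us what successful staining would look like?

Plan for a long incubation, after which the core should far outshine the edge. You might expect a membrane-binding probe to stall in the outer layers, but inserted peptide appears to be retained, so even modest delivery builds a strong central signal over a day.

1. Confirm that your probe is pH-low insertion peptide (pHLIP) variant 3. Obtain fluorescent K-pHLIP too, a control that cannot undergo acid-driven insertion.
2. Select spheroids of roughly 500 µm or more with minimal necrosis. Incubate them intact with 2 µM pHLIP for 24 hours, and treat a parallel set with the control.
3. Wash, fix in 4% paraformaldehyde, and cut 5 µm cryosections through the equator. Glancing cuts can miss the core.
4. Subtract background and plot intensity against depth in 20 µm bins. Expect moderate labeling by both peptides in the outer 50 µm, a dip at about 50-100 µm, and strong core labeling by pHLIP alone.
5. Mark that inner rise as the acidic compartment. If the dyes differ, use S(d) = P(d) − K(d) × P(rim)/K(rim), where P and K are probe and control intensities at depth d.
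6. For RNA, label fresh spheroids with both peptides carrying distinct dyes, dissociate, and compensate for spectral overlap. Sort pHLIP-positive, control-negative cells, since gating on pHLIP alone admits rim cells with adsorbed peptide.
7. Compare them with pHLIP-negative cells. Enriched oxidative phosphorylation and fatty acid metabolism transcripts would indirectly support acid exposure.

This pattern is established in only one colorectal cancer line, so check in your canine sections that the active peptide alone labels the center. If the center is dim, vary incubation time to test delivery and spheroid size to test acidification. You would need an independent calibration to turn brightness into pH values.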